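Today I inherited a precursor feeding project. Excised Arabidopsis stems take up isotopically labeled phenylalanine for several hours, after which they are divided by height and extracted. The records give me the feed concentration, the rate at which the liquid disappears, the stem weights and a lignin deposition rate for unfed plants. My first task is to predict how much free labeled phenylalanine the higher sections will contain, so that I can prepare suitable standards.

Uptake gives me only a ceiling. Deducting unfed lignification barely helps, because extra phenylalanine appears to accelerate its own use and untraced label need not remain free. That calculation can overshoot a hundredfold.

The bottom 2 cm seems to be a powerful sink, leaving free label some twenty to thirty times lower above it, even where endogenous pools are level. I'll measure that segment first and center the upper standards on one-twentieth of its concentration. This factor is thinly tested, so a pilot on successive segments will settle my final range.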